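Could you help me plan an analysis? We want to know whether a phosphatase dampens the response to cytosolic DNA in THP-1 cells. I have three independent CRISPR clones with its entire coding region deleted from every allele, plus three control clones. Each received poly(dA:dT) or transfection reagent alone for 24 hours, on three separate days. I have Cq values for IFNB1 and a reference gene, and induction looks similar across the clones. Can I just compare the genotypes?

The usual approach is to validate the lines at rest, stimulate them and measure only the response. Its flaw appears with shRNA, because stimulation can restore a silenced transcript and make the lines alike during the assay. Your clones have no coding region left to express, so that cannot happen. Go ahead with the ordinary comparison, without remeasuring the phosphatase.

1. Check that the reference gene is stable across genotypes and treatments at equal RNA input. Check your no-reverse-transcriptase controls too, since IFNB1 has no introns.
2. Average the technical replicates and calculate ΔCq as IFNB1 Cq minus reference Cq for each sample.
3. For each clone on each day, calculate ΔΔCq as stimulated ΔCq minus mock ΔCq. Fold induction is 2^−ΔΔCq. If IFNB1 is undetectable in mock wells, compare stimulated ΔCq values directly.
4. Test the genotype-by-stimulus interaction on ΔCq, accounting for clone and day. This step matters most, because clones can differ considerably and repeated wells of one clone are not independent knockouts.
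5. Plot every clone under both treatments, and report the genotype difference with its confidence interval.

If that interval excludes an effect large enough to matter, report that deleting the phosphatase did not appreciably change IFNB1 induction at this dose and time. A wide interval means you need more replication. Before making a broader claim, try a lower dose and an earlier harvest, since a saturated response leaves no room for enhancement. Redundancy, pathway bypass and a true lack of effect also remain possible.

If the knockouts do respond more strongly, express the phosphatase again and see whether it blunts induction. Use cGAMP or a STING knockout before assigning the effect to STING, because poly(dA:dT) can also activate RIG-I.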